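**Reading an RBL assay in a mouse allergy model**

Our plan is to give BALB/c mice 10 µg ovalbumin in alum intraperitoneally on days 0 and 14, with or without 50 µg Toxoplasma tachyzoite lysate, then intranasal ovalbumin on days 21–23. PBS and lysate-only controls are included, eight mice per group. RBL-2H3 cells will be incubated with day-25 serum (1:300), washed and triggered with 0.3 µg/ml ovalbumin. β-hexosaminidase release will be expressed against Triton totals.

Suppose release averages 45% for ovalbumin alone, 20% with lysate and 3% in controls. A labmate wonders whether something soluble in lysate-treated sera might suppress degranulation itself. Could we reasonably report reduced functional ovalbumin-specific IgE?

Yes. Provided the difference holds across individual mice, you can report that giving the lysate during sensitisation reduced functional ovalbumin-specific IgE activity in serum, as measured by RBL degranulation.

The order of the steps largely answers your labmate's question. During incubation, mouse IgE binds tightly to FcεRI on the RBL cells and stays there through washing. Unbound serum components, including cytokines and free IgG that could mop up ovalbumin, are removed before you add the trigger. Release then depends on ovalbumin crosslinking the IgE left on the cells.

For a soluble suppressor to explain the fall from 45% to 20%, it would have to work at a 300-fold dilution and leave the cells strongly inhibited after it had been washed away. That is unlikely. Carryover of the lysate itself is less plausible still, since the last 50 µg dose was given into the peritoneum eleven days before bleeding. Reduced sensitising activity in the serum is much the simpler explanation, and it fits the tendency of Toxoplasma antigens to promote Th1 responses that oppose IgE production.

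The controls also support this reading. Their 3% release shows that serum from unsensitised mice, including those given lysate alone, does not make the cells respond appreciably to ovalbumin. Expressing release against Triton totals corrects for differences in cell number and enzyme content between wells.

Compare the two sensitised groups using each mouse as the replicate, with eight per group, and report the release values themselves, because degranulation is not linear with IgE concentration. Suitable wording would be: “Co-administration of Toxoplasma lysate reduced functional ovalbumin-specific serum IgE, with mean antigen-induced β-hexosaminidase release falling from 45% to 20%, compared with 3% in controls.”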